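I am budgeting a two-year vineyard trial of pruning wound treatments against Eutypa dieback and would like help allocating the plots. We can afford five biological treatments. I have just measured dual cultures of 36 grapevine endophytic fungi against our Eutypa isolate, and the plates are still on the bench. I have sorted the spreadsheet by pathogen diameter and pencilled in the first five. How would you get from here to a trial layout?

Before assigning any plots, transfer the Eutypa from all your plates to fresh medium and find out whether it is alive. Your five may merely delay it, while an endophyte halfway down the sheet may have killed it after it spread. No layout can recover a candidate that was left out.

Use one cork borer and one sampling position, keeping away from the endophyte, and include the controls. Allow the plugs from Eutypa grown alone to establish well, which may take a fortnight. Then measure new growth, without the plug, and calculate vitality = 100 × regrowth after coculture/regrowth after growing alone. A result near 100 means the effect wore off, and zero suggests a kill. Make sure replicates match and identify whatever emerges. If it is the endophyte, mark that plug as doubtful, because the pathogen might still be alive but suppressed.

Next, repeat the pairings and transfers with at least one more Eutypa strain, using a minimum of three plates each, since a kill often applies to one strain only. Every strain needs plates alone, beside a non-antagonistic fungus and beside itself. Self-pairing can nearly halve growth, so judge your candidates against your own controls. Measure before the lone colonies touch the rim, and work out inhibition = 100 × (C − T)/C from the lone diameter C and paired diameter T. Note any loss of colour as possible lysis.

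Now rebuild the spreadsheet with both measures for each strain. There is no tested formula for merging them. Give the first places to endophytes that prevent or severely limit recovery of one strain and inhibit the rest above baseline. Give the others to further killers and your best reversible inhibitors. Fall back on inhibition across strains only if all plugs recover normally. Have the finalists identified and checked for safety, since an aggressive killer may itself be a vine pathogen.

Finally, randomise the five treatments and an untreated control within replicated blocks, ideally under natural, mixed infection. Keep both killers and suppressors, because it is unsettled which protect plants better. Bear in mind that agar cannot reveal endophytes that induce resistance in the vine.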